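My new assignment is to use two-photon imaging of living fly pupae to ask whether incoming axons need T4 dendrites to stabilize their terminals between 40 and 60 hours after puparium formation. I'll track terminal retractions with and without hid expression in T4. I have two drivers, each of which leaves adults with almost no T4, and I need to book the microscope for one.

I need to know what remains during my movies. Roughly a quarter to half of T4's dendritic signal lasts two days beyond driver onset, whatever the adults suggest. For each driver, I'll fix pupae across my window, divide mean membrane GFP by neuropil counterstain in matched regions, and compare with same-stage controls, confirming loss with an independent label.

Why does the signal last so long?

Nobody knows. Death and clearance might be slow, or expression might be weak or gradual. Either way, I'll book the driver that leaves least while preserving the tissue.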